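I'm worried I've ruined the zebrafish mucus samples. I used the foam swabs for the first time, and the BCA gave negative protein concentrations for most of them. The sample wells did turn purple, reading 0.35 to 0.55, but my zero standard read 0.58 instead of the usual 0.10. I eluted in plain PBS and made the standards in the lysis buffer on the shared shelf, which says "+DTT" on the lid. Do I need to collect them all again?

No, your samples are almost certainly fine. The problem is the DTT in your standards. BCA measures the reduction of copper by protein, and DTT reduces copper too, so it turned even your zero standard purple. Your samples in PBS had no such background, so they read below that zero and came out negative.

Make fresh BSA standards in the same PBS you used for elution, starting from a stock that has never been in the lysis buffer. Rerun them alongside the samples in duplicate, with your usual incubation (typically 30 minutes at 37 °C, read at 562 nm). Add one well of the lysis buffer alone. If PBS reads about 0.10 and the lysis buffer about 0.58, you have confirmed the cause.

Since the swabs are new to you, also elute two or three unused ones exactly as you did the samples. Some swabs release material that reacts in BCA, and this checks that the purple really comes from mucus. If those blanks read close to PBS, carry on. If they are slightly and consistently higher, subtract them. If they account for much of the signal, try a Bradford assay with the same swab blanks.

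Against your usual blank, readings of 0.35 to 0.55 would mean roughly a few hundred µg/mL in a standard microplate BCA, which is comfortably measurable. Treat that only as a guide, because colour development varies between runs, and don't report values from the DTT curve or an old one.

Keep the samples on ice if you are repeating today, or otherwise aliquot them and freeze at −80 °C. If volume is tight, use 10 µL per well or dilute them twofold in PBS, keeping the standard and sample volumes equal.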